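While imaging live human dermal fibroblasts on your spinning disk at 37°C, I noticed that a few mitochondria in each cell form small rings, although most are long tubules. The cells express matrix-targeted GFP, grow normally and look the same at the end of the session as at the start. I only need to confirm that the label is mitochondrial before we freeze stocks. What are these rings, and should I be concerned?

These are almost certainly donut, or toroidal, mitochondria, which form when a tubule curls and fuses with itself. Some apparent rings are cup-shaped mitochondria seen in optical section. A few per cell are common in healthy fibroblasts, and with long tubules, normal growth and no change during imaging, I wouldn't be concerned. Stress would show as a marked increase in rings, usually with swelling or fragmentation.

The tubular network is already good evidence of correct targeting. For direct confirmation, stain a spare dish with about 25 nM TMRM or 50 nM MitoTracker Red CMXRos for 20 to 30 minutes at 37°C, then image the channels sequentially. If the GFP overlaps the dye with little cytosolic haze, go ahead and freeze your stocks.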